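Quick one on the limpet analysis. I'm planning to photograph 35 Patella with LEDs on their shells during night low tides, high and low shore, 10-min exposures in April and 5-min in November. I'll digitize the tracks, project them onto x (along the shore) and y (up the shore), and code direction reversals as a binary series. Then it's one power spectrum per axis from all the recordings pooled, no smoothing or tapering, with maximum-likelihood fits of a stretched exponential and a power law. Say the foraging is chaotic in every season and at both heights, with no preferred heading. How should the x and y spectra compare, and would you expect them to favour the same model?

Let's start with symmetry. With no preferred heading, x and y are statistically equivalent projections of the same movement, so their reversals have the same expected spectrum. Even camera foreshortening along an axis changes distances without moving the reversals.

Could pooling manufacture a chaos-like spectrum? We would need conditions that individually lack that shape, whereas here all are chaotic by assumption. Averaging different decay rates mainly stretches the curve, and both axes receive the same mixture. The two exposure lengths likewise affect both equally, provided we use a common time base and frequency range.

We should also consider the sharp edges of binary coding and untapered records. These add high-frequency power, which could favour a power law if we fitted far into the tail. That limits what the winning model proves about chaos, but it cannot systematically separate x from y.

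So we expect the spectra to overlap within sampling scatter, with similar parameters and the same preferred model. That is most likely the stretched exponential, over frequencies that the exposures resolve and before the tail takes over. Individual peaks won't match, because unsmoothed spectra are noisy.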